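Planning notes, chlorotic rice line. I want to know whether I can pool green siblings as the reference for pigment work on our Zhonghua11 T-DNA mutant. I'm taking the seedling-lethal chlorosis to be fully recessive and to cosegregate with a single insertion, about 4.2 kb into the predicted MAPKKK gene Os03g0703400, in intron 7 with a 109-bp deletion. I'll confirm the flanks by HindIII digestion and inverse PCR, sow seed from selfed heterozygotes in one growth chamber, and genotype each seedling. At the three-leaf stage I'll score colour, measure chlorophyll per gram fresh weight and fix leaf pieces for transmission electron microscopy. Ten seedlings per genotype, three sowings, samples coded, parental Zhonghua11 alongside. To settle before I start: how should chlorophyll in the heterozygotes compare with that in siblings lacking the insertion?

Let's start with what we are pooling. Selfing gives 1:2:1, so two-thirds of our green seedlings are heterozygous. If they were 15% short of chlorophyll, the pool would be 10% low. Could a recessive allele hide that? Colour scoring could miss it, but one working copy of a signalling kinase is usually enough, and pigment seldom tracks gene dose proportionally. Even a 5% deficit would shift our reference by only about 3%, against a loss probably well over half in the lethal homozygotes.

We might also wonder whether the T-DNA disturbs neighbouring genes. To matter here, it would have to change pigment with only one copy present. A neighbour that is merely knocked down still has an intact copy, and dominant activation that happens to affect chlorophyll is unlikely, with nothing here suggesting it. That possibility bears on which gene causes the chlorosis, which complementation would settle, but hardly on our reference.

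Does anything run out? Seed reserves are nearly spent around the three-leaf stage, so homozygotes may start withering and distort fresh weight, and we should harvest promptly. Both green classes are photosynthesising by then, so neither is disadvantaged. They should contain roughly 2 mg of chlorophyll per gram, and 50 mg of leaf in 10 mL gives a red absorbance of around 0.7, so saturation won't conceal a difference. With roughly 10% scatter and thirty plants per genotype, we could resolve a gap of about 7%.

So we should expect heterozygotes to have essentially the same chlorophyll as siblings lacking the insertion, with both resembling Zhonghua11 and having normal chloroplasts. We can pool them as the green reference, and the planned genotyping will confirm the match. Sowing about 60 to 70 seeds each time should usually give us ten of each homozygous class.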